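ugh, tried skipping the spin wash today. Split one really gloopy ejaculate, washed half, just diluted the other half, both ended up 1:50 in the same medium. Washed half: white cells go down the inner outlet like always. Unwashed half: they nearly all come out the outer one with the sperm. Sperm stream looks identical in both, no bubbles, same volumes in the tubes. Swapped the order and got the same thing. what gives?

My best bet is leftover seminal plasma. Even at 1:50, really gloopy semen can send most white cells outward on the first pass while the sperm stream looks normal. The mechanism isn't settled: gel-like material may collect at the inner wall and displace them, or long polymers may add an elastic force that acts most on bigger cells. Washing removes that material, whereas dilution only thins it. Your order swap and matching volumes argue against a blockage or a changed flow split.

The other candidate is that the white cells are caught in fine mucus strands or loose clumps with sperm and get carried along. Put a drop from the unwashed outer outlet under the microscope. Free, single white cells point to the fluid, and tangled ones point to mucus.

To lose the spin, keep rerunning the outer fraction, discarding the inner each time. Start with four passes and expect little from the first one or two, which seem to break up or remove the gel so later ones can separate. Each pass roughly halves the volume (50 mL ends up near 3 mL), so start with enough to finish above your dead volume. Count white cells and sperm after each pass to check it works on your chip, and stop once it's clean enough. I wouldn't retune the flow rate, since the right setting would move with every ejaculate.

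If the white cells never return inward, spin some unwashed 1:50 sample and keep the cell-free supernatant. Resuspend washed cells in that, and run them against washed cells in fresh medium. If only the supernatant sends them outward, the fluid is responsible, though this can miss gel that pellets. Beads of 10 to 15 µm will do if you're out of cells.

The wash is your fallback, typically 300 to 400 g for 10 minutes, taking off as much supernatant as you can. If you see strands, also allow 30 to 60 minutes of liquefaction at 37 °C for human samples, pipette gently with a wide bore and strain at 40 µm. Don't force it through a needle, which damages sperm.

You could also try a chymotrypsin or bromelain liquefaction treatment, provided your downstream assay tolerates protease, and recheck motility. Diluting to 1:100 or 1:200 may help, at the cost of longer runs, but may not be enough alone. And today's outer fraction should be rescuable if it's still fresh: give it three more passes, or pellet it, resuspend in clean medium and rerun.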